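A change confined to one component shrinks when others are counted with it. In worms, stimulated neurons can lose a fluorescent peptide while the scavenger cells that collect it grow no brighter, probably in part because other neurons keep supplying it.

Likewise, at 25°C a worm's diet mainly alters early adult mortality. A logrank test across the whole lifespan can miss the difference, because later deaths dilute or offset it. Both readouts take in more than the part that responds.

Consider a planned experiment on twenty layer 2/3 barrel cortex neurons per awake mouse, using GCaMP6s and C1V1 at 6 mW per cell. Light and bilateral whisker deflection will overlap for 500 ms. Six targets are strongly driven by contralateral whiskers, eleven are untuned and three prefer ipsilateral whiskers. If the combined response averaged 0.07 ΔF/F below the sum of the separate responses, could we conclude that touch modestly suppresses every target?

This mean also draws on several sources, with cell classes in place of secreting neurons or periods of life. Twenty cells losing 0.07 give the same figure as fourteen losing 0.10 and six losing nothing. Reading it as uniform could understate one group's suppression and invent the other's.

The evidence, though limited and unexplained, favours the second pattern. Well-driven, contralateral-preferring neurons add about linearly and should not be discounted. The shortfall of about 0.1 belongs to untuned and ipsilateral-preferring neurons. Unlike the lifespan problem, this calls for splitting the data instead of reweighting a test. Assign classes on separate trials, and interleave light, whisker, combined and blank trials. Then report sum minus combined response by class and session, checking that it nears zero in the most responsive cells.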